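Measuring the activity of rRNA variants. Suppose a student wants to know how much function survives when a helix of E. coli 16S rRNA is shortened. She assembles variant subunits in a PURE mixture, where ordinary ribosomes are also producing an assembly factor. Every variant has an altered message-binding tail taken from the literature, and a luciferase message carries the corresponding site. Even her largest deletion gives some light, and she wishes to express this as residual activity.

A dead variant can appear alive if ordinary ribosomes translate its reporter. Normalizing to the full-length construct leaves that contribution in both numbers. Published orthogonal Shine–Dalgarno (SD) sites behave inconsistently between laboratories, so expect anything from no detectable leak to a tenth of normal expression, and measure it locally first.

Using your own PURE mixture and leader, obtain three outputs alongside a blank lacking 16S. Let A be native subunits with the candidate reporter, B native subunits with a normal reporter, and C full-length engineered subunits with the candidate. Leak is A/B, and discrimination is C/A. Retain the published pair if leak is at background and discrimination is high.

Otherwise, one remedy is to put the complement of the standard strong SD in the reporter and the complement of the native anti-SD in the rRNA. Preserve antiparallel pairing and the distance to the start codon. Native subunits should now bind poorly, which can bring leak to an assay background near 2%. Repeat the measurements before scoring deletions. The variants may still translate other messages, but that does not misattribute any light.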